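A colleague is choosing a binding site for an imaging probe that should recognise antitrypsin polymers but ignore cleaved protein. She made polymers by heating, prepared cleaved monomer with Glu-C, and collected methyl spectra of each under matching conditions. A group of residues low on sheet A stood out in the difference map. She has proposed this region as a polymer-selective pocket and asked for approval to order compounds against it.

Hold the order, because the pocket may reflect her choice of enzyme. Glu-C shortens the inserted strand by four residues, which itself perturbs methyls in this region by up to around 0.3 ppm. She should repeat the comparison using chymotrypsin, whose P1–P1′ cut keeps that strand whole. This takes an overnight 37 °C digest at 1:1.5 moles of protease to antitrypsin, followed by inhibitors and anion exchange. Heavy losses to covalent complex are worth accepting. If the differences disappear against the recovered monomer, they offer no basis for selectivity.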